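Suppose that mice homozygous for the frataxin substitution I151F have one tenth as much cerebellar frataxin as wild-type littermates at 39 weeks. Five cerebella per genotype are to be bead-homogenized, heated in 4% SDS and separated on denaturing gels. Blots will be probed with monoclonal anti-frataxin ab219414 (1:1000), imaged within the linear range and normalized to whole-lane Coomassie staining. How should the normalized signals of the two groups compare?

The normalized frataxin signal in the mutants should be about one tenth of that in their wild-type littermates, a reduction of roughly 90%.

Heating in 4% SDS extracts and unfolds both forms of the protein, so any difference in their folding or solubility should have little effect on recovery. Within the linear range, background-subtracted band intensity is proportional to the amount of frataxin loaded. Whole-lane Coomassie staining corrects for loading, and frataxin is far too small a fraction of total protein for its loss to alter that reference.

One might wonder whether a monoclonal antibody binds the substituted protein equally well. On a denaturing blot, it typically recognizes a stretch of roughly five to ten residues, out of about 130 in mature frataxin. Residue 151 would have to lie in or beside that stretch, and the exchange of one hydrophobic side chain for another would have to weaken binding. That would make the mutant signal lower still, but it is unlikely, and nothing given here points to it.

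With the wild-type mean set to 1.0, the five mutant values should therefore cluster around 0.1. Their mature frataxin bands will be faint and at essentially the same position as the wild-type bands. They will be proportionally noisier because they are closer to background, but a tenfold difference is much larger than ordinary variation between animals or lanes, so the groups should separate clearly.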